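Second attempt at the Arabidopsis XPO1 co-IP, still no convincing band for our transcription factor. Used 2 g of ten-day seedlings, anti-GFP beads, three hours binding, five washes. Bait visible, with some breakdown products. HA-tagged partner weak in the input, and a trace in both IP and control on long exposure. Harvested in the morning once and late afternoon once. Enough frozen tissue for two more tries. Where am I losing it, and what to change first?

You're most likely losing it in the extract. XPO1 holds cargo only together with RanGTP, which is hydrolysed after lysis, so little will survive three hours and five washes. The trace in both lanes is background for now. I'd change these, in order:

- Stabilise the complex. Add 2 to 5 µM purified GTP-loaded RanQ69L at extraction, in 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM magnesium chloride, 10% glycerol and 0.2% NP-40, without EDTA. Bind for 45 to 60 minutes and wash three times quickly.
- Protect the partner. The weak input and clipped bait suggest proteolysis, so grind in liquid nitrogen and thaw straight into 2 mL buffer per gram, with plant protease inhibitors, 1 mM PMSF and 50 µM MG132.
- Check that it's being extracted. Transcription factors often pellet with chromatin, which brief sonication and Benzonase should help release.

Before spending either try, take about 100 mg from each harvest you still have. Boil half directly in SDS buffer, extract the rest as usual, and blot equivalent amounts of total, pellet, fresh supernatant and supernatant kept cold for three hours. HA signal in the pellet means poor extraction, fading means degradation, and a weak total means low expression. Harvest time is only worth chasing if the totals differ.

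Then split the first try into samples with and without Ran, treating your control likewise, and load most of each eluate for HA, since a tenth is usually plenty for the bait. A Ran-dependent band above the control is the result you want.

If that fails, or you can't get Ran, use the last batch for crosslinking, thawing the powder into HEPES buffer with 1 to 2 mM DSP and no DTT for 30 minutes, then quenching with Tris. Beyond that, nuclear accumulation of your factor after leptomycin B in fresh seedlings would support XPO1-dependent export without the complex having to survive extraction.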